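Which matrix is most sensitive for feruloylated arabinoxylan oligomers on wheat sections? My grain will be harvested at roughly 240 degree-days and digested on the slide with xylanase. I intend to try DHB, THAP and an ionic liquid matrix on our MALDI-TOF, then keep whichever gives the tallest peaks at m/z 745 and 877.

Sort out the digest first, or your winner may just be best at detecting isotopes of the acetylated oligomers at 743 and 875. In young wheat of one cultivar, and possibly others, the weak peaks assigned to ferulate emerge with xylanase plus acetylxylan esterase but cannot be made out with xylanase only. Compare both digests on consecutive sections, even at high resolution, because the esterase could be making those ions. Raise its dose until the 42 Da ladders go, then choose your matrix by the signal-to-noise of whatever survives at 745 and 877 in averaged spectra.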